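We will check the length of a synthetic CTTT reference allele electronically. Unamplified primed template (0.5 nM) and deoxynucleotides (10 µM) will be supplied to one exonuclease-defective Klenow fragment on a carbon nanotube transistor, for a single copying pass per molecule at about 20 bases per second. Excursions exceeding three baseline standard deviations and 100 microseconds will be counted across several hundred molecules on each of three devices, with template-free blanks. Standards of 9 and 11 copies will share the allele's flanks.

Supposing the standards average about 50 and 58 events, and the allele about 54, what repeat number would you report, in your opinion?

Two extra CTTT copies add eight bases, and the standards differ by eight events, giving four events per repeat. The remaining 14 events reflect the shared flanks and any constant background.

Slippage could add or remove repeat units during copying. However, making a true 9 or 11 read as 10 would require a net shift of one whole repeat per molecule, beyond any shift in the standards. Slippage in one pass over roughly 40 repeat bases probably affects a few percent of molecules at most, with no amplification to compound it. Even 5% slipping in one direction would move the mean by only 0.2 events, and the bracketing standards would share that bias.

Counting could also compress the scale if brief closures were missed or the enzyme released templates early. Incorporations are about 50 milliseconds apart, some 500 times the duration cutoff, so they should rarely merge. A pass lasts roughly three seconds, whereas templates at 0.5 nM should arrive tens to hundreds of seconds apart, so successive molecules are separable. Nucleotides are in 20,000-fold excess over template, and one enzyme cannot deplete either. Substantial missed events or truncation would ordinarily shrink the gap between the standards, yet the full eight events appear.

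Interpolation gives 9 + 2 × (54 − 50)/(58 − 50) = 10. The allele should be reported as 10 CTTT repeats.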